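Can a control be altered by the measurement itself?

Fluorescent beacons that bind an engineered RNA let us count it in living cells. At high doses, in some cell lines, they also raise its abundance, probably by stabilising it. A second counting method sees the same inflated pool.

Urethane keeps mice still while the spontaneous rhythm of a degenerating retina is recorded. For unknown reasons it also slows that rhythm, so every animal gives a clean but shifted peak.

In both, something supplied to permit observation acts on the thing observed.

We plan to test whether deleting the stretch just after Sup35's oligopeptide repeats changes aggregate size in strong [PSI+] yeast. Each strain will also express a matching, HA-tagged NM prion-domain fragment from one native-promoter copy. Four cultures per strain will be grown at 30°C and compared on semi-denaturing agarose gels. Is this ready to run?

Here too, both groups live with a measuring aid that can influence its target.

| Aid | Target | Distortion |
|---|---|---|
| Beacon | RNA | More copies |
| Urethane | Retina | Slower rhythm |
| NM | Aggregates | Lost size difference |

The last entry is a particular fact about Sup35. The deletion slightly enlarges aggregates, but matching NM erases the shift, so expect a false negative.

Unlike beacons at low doses, NM interferes even at single copy under its native promoter. First compare tracer-free strains at matched Sup35 levels. If you need a tag, use full-length protein, and confirm alongside the untagged pair that the shift survives.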